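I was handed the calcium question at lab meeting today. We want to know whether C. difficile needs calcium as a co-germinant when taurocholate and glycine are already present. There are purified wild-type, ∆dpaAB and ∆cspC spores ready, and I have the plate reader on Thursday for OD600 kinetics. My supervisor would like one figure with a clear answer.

The standard move would be to chelate everything out of the minus wells, but that would remove two things at once. Calcium signals at roughly millimolar levels, while mere micromolar amounts seem necessary for germination to work at all. A flat trace wouldn't tell me which I had lost. Chelex might cause the same trouble, though that is untested.

So I'll leave the buffer alone and write "no added calcium" on the figure. Those wells get 0.2% taurocholate and 50 mM glycine, and their partners also get millimolar CaCl2. I need ∆dpaAB because wild type releases its own calcium. If the unsupplemented wells drop beyond ∆cspC settling and show pro-SleC cleavage, the signal is optional.

Depletion gets its own panel. I'll run EGTA from 0 to 50 µM, mostly at 2–10, and pick the lowest dose that nearly stops germination. Then I'll cross that dose, present or absent, with equimolar CaCl2, present or absent. I need some rescue, without stimulation by calcium alone, to argue for a trace requirement. Even then I'll write "probable cofactor," since there's no known target and EGTA isn't calcium-specific.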